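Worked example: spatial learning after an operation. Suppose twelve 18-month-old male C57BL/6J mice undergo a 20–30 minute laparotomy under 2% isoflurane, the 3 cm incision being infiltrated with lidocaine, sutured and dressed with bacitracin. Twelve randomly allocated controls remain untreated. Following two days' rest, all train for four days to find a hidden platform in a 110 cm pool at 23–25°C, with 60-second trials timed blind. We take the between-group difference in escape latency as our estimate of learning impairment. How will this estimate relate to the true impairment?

Escape latency depends on how fast a mouse swims as well as how well it knows the platform's position, so the main question is whether a sore abdomen could pass for poor learning. The lidocaine will have worn off long before training, and the wound will still be healing. However, training falls on roughly days three to six, when the worst pain from a short laparotomy has usually passed and mice are moving freely. As a rough illustration, a 5% slowing would add about 1.5 seconds to a 30-second swim, whereas creating a 10-second gap would require a 25% slowing. That is unlikely in animals recovering normally with closed wounds.

Chilling is another possibility, since old mice lose heat readily. But both groups swim for at most a minute at a time in water of ordinary maze temperature, and the sedation and hypothermia caused by isoflurane resolve within hours. Little difference between groups should remain from this source.

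The 60-second cutoff could work in the other direction, hiding differences when both groups fail to find the platform. This should mainly affect the first day. C57BL/6J mice of this age can generally learn a 110 cm pool, leaving room for the groups to separate later.

Your latency difference should therefore be a reasonable estimate of the true learning impairment, with any bias likely to be small beside the sampling uncertainty of twelve mice per group. Similar swim speeds and a corresponding difference in path length would confirm that reading. Because the controls are untreated, the estimate describes the early effect of the whole procedure, including anaesthesia and wound care.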